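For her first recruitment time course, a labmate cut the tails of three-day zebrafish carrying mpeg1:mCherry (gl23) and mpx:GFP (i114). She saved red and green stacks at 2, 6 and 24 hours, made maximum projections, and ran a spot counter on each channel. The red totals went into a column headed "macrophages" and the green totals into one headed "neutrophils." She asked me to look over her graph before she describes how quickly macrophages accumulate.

The macrophage curve needs rescoring, because some cells have been entered in both columns. In this line, mCherry appears in a subset of neutrophils as well as in macrophages. Near the six-hour neutrophil peak, expect about a seventh of labeled cells to be double-positive. If macrophages make up two-fifths of labeled cells, the red total will be about a third too high. The error can change over time and distort the shape of the curve.

These cells are easily mistaken for macrophages that have eaten neutrophils. However, engulfed material sits in compartments, whereas these cells have both colors throughout their cytoplasm and move like neutrophils.

Fortunately, she has both channels. She should return to the original stacks and make sure they span the whole tail. Siblings carrying one reporter each, imaged at the same settings, will provide thresholds and reveal bleed-through. The counting area should always run from the tip of the caudal vascular loop to the wound margin.

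Next, she should examine single slices, where cells lying above one another can be told apart. Each cell gets one label: R for red-only, G for green-only, or D when both colors fill the same outline. A red cell with nothing more than green inclusions remains R.

She can then replot each larva's macrophages as R and its neutrophils as G + D. At all three times, she should also report the overlap, D/(R + G + D), and can use D/R to express the inflation from red alone.

Scaling down the old curve would be unreliable. Overlap depends on the injury and lines, being only a few percent with mpeg1:GFP and mpx:mCherry, and the rough figures have not been widely replicated.

Finally, a short timelapse should show D cells to be rounder, faster and less wandering than R cells. Any major claim about macrophage timing deserves confirmation with a csf1r reporter, with its labeled pigment cells left out.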